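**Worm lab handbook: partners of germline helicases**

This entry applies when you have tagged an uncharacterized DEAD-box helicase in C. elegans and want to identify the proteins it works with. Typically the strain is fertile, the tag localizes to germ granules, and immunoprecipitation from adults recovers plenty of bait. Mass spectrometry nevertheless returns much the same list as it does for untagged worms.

Most people would first edit the motif II glutamate to glutamine, since that traps Vasa with partners it otherwise releases during ATP turnover. The effect does not transfer reliably. Another helicase with that change may grip RNA yet bind its protein partner more weakly. Proceed as follows.

1. **Keep the full-length wild-type strain.** Its complexes form normally in the animal, and you can try arresting them during extraction.
2. **Grind frozen worms and divide the powder three ways.** Treat untagged worms identically, because background varies with buffer.
3. **Prepare a common base.** Use 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Check that the beads withstand dithiothreitol.
4. **Extract one portion with 1 mM EDTA and no added magnesium or ATP.** Hydrolysis depends on magnesium, so chelation may block release. Avoid this for ribosomes or other assemblies held together by divalent metals.
5. **Extract the others with 5 mM magnesium acetate instead, adding ATP or AMP-PNP to one.** Some partners bind only with nucleotide, while others are driven off. The evidence for EDTA is narrow, so this comparison is essential.
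6. **Bind for one hour at 4°C and wash three times.** Keep each sample in its own buffer, since changing it could release what you caught.
7. **Assess recovery before booking the spectrometer.** Blot for a likely partner and divide by recovered bait to correct for unequal capture. Favor the best enrichment over the untagged control. If you have no candidate, look for bait-specific bands by silver staining.
8. **Submit samples with and without nucleotide.** Either alone may miss partners.
9. **Validate new hits.** Extra proteins can be nonspecific, so use reciprocal endogenous immunoprecipitation and pull-downs with purified helicase. Put magnesium back for activity measurements.
10. **Switch to a mutant only if it wins at step 7.** Lost ATPase activity does not demonstrate trapping.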